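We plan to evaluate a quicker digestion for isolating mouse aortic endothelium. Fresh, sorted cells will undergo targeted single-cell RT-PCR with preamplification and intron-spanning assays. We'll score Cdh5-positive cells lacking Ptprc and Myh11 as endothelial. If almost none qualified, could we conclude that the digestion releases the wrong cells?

Genomic DNA is the usual worry, but your intron-spanning assays address that. I'd look at the definition, which lets one mismatch overrule all other evidence. Such rules discard real examples that depart from the textbook picture. Drug modellers who keep only receptor models reproducing a ligand's crystal pose can likewise lose their best screening model before testing it.

Your expected pose is zero Myh11. On the little evidence available, fresh aortic endothelial cells can all carry traces, whether transcribed or carried over. You could therefore condemn a good digestion.

Score Myh11 against smooth muscle from the same tissue. If the Ct distributions separate clearly, start with a boundary midway between their medians, and accept Cdh5-positive cells with weaker or undetected signal. Before judging the digestion, verify that these express Gpr116 and Eltd1 and largely lack the muscle markers Lgr6 and Mrgprf.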